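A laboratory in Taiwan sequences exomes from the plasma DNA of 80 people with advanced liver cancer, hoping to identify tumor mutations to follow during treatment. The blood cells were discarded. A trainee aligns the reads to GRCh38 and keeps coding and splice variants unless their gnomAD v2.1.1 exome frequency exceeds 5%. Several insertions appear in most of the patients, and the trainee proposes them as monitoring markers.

**Question 1. Does passing this filter show that the insertions are rare in healthy people?**

It does not. A variant also passes when the database has no entry for it. Large sample sizes make listed frequencies precise, but they say nothing about omitted alleles, which can be extremely common. Liftover losses and differences in coverage, indel calling or quality control are plausible reasons for such gaps. These insertions may simply be inherited.

**Question 2. How should the trainee redo the analysis?**

The most important change is to use a current release. The trainee should normalize the variants, add ancestry-matched frequencies and preserve the difference between missing and zero. A frequency over 5% in any source is grounds for removal, whether that source is gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Taiwanese panel. Frequent survivors and proposed markers should then be searched in a further local resource.

For tumor tissue, upgrading to v4.0 exomes can increase removals by around a quarter. That guide rests on little evidence and may not hold for plasma. To measure the effect, the trainee should apply both releases to identical calls and compute 100 × (new removed − old removed) / old removed. The additional removals should be sorted by variant type and by whether they were formerly unlisted or under the threshold.

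**Question 3. What could still be wrong afterward?**

Real mutations may have been discarded. The trainee should review removals, checking quality flags and allele numbers particularly where only gnomAD exomes call an allele common. Any available normals of the same ancestry should go through the identical pipeline so that classifications can be compared.

Inherited variants may also remain. A candidate should be flagged as possibly germline when more than half of its carriers have a variant allele fraction between 40% and 60%. Confirming a marker as somatic requires normal DNA from the same patient.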